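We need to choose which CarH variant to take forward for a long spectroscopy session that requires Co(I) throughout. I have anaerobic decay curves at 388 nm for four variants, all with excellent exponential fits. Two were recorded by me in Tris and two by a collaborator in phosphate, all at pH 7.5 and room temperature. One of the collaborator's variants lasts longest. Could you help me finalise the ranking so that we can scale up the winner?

The usual approach is to rank the fitted half-lives, but here that confuses the variant with its buffer. CarH-bound Co(I) decays faster in Tris than in phosphate, however good the fit, so your two variants are handicapped. No established factor corrects for this.

Exchange all four thoroughly into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5. Remeasure with identical temperature, degassing and illumination, keeping one matched Tris sample to gauge the effect, since the evidence is limited. Rank the phosphate half-lives, ln(2)/k, and run the session in anaerobic phosphate too.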